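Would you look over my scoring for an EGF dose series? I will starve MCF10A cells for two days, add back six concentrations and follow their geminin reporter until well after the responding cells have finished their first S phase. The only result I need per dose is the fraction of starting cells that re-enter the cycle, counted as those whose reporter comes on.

A hasty analysis would go wrong if it quoted reporter onset as the moment replication begins. In MCF10A's first cycle after starvation, median EdU becomes detectable roughly an hour later, so timing studies need an EdU check. You are asking only whether each cell responds, and your movie runs well beyond that point. An hour's shift changes no count.

Keep your scoring. Use one onset rule across doses, count each starting cell once, and divide responders by the starting cells tracked. Go ahead without an EdU pulse or a time correction.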